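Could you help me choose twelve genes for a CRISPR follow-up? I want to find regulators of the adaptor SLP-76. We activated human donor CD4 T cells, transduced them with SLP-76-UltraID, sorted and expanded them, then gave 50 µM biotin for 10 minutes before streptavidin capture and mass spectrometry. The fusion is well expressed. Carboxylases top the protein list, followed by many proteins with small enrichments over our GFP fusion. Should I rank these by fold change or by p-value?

Repeat the labeling before ordering guides, because either ranking may just sort noise. Your pulse suits cell lines but can leave expanded primary T cells without detectable labeling. Carboxylases carry biotin naturally, so recovering them does not show that UltraID worked.

Start over at 500 µM biotin for 16 hours at 37°C, using an aqueous stock. Grow the cells in their normal biotin-containing medium, since deprivation can stress them.

These values rest on limited evidence, so first blot a pilot of 50 and 500 µM at 2 and 16 hours. Include equally activated GFP-UltraID and untransduced cells, and run everything with and without added biotin. Take the lowest dose and shortest time giving signal clearly above the no-addition lane and a pattern unlike GFP's, with viability, CD69 and cytokines unchanged.

Then scale up, washing thoroughly before lysis so that free biotin does not occupy the beads. Look for known partners such as GADS, repeat the screen, and pick your twelve from proteins enriched over GFP both times.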